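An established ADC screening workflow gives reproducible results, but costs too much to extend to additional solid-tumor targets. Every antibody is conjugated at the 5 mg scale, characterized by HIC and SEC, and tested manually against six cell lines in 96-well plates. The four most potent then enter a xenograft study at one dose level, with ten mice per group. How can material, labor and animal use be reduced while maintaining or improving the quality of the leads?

I would turn the workflow into a funnel, eliminating most antibodies before conjugation and scaling up only the finalists.

- Triage unconjugated antibodies by SEC, specific cell binding and internalization, titrating well above Kd, which takes tens of micrograms. Preserve epitope and affinity diversity.
- Conjugate survivors in plates at 100 to 200 µg. Check DAR and aggregation, and remove free payload, since all three distort rankings.
- Screen in 384-well plates with a dispenser or electronic multichannel, using high-expressing, low-expressing and negative lines. Reserve all six lines for the shortlist.
- Select on plasma stability, hydrophobicity and retained binding, without a killing cutoff. A moderate-affinity ADC can look no better than isotype in culture yet win in vivo through deeper penetration and slower clearance. This won't hold for every target, so carry one into efficacy testing beside a tight binder. Scale only two or three candidates to 5 mg.
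- Check exposure by serial microsampling for three weeks in three mice per candidate, then test two at two doses about threefold apart, with about five mice per group and shared vehicle and isotype-ADC controls. Follow regrowth for six to seven weeks, choosing on durable low-dose control and tolerability.

That uses 36 to 39 mice, against 50 for four candidates plus vehicle, while adding exposure, specificity and dose-response information. Confirm group sizes from your historical tumor variability. If growth is too variable, use larger groups at one partially effective dose, which separates leads better than a curative one.

Before switching, run one completed panel through the new in vitro steps and check that its best in vivo performers survive the cuts.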